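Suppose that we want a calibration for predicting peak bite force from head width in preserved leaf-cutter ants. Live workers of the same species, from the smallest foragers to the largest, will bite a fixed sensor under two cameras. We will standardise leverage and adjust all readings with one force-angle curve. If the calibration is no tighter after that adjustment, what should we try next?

Before adding animals, look for anything that the analysis was never allowed to estimate. A fit cannot repair a mistaken constant, so it distorts whatever remains adjustable. Evolutionary trees dated from a fixed, misplaced root show this: their branch durations disagree with the mutation counts even when the clock model is right. The remedy there is to estimate the root along with the dates.

Our unestimated constant is the best opening angle. If it varies with size, the calibration slope absorbs the difference, and could overrate small specimens relative to large ones.

Such variation is probable in leaf-cutters, though inferred from a single species. The smallest workers appear to peak near 65° and the largest near 50°, so a wider bite need not be a less favourable one. Next, therefore, vary plate spacing within size classes and fit each optimum using that class's anatomy. Regress the optima on mass, correct with size-specific curves, and rebuild the calibration. If this was the trouble, scatter should shrink and residuals should no longer depend on angle.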